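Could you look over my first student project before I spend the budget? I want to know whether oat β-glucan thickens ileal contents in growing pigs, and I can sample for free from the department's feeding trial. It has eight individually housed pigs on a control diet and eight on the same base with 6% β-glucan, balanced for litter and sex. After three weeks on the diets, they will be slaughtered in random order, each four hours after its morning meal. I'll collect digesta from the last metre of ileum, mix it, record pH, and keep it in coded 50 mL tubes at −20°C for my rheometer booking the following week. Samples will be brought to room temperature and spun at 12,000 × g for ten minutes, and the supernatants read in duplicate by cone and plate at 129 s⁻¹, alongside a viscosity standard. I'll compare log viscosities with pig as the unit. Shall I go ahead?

The comparison between pigs is sound. Individual housing makes the pig the right unit, fixed meal timing and random slaughter order limit differences in gut filling, and eight per group is reasonable for a large viscosity effect. A single shear rate gives only a partial description of a shear-thinning material, but still allows a fair comparison.

My concern is whether the liquid you measure will still contain what thickened the digesta. Freezing concentrates β-glucan between ice crystals, where its chains can associate into aggregates or a gel that may not redissolve at room temperature. Your spin would then send that material into the pellet. Microbial enzymes could also shorten the chains during thawing. Both losses would fall mainly on the supplemented group, so you could get tight duplicates, a perfect viscosity standard and a falsely small difference. I cannot tell how large the loss would be after one week.

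Even without freezing, the spin removes swollen particles and mucus that contribute to the thickness of ileal contents. By the end of the small intestine, much of the dissolved β-glucan may already be partly degraded, leaving a thin supernatant whatever the whole digesta is like. Supernatant viscosity is a legitimate measurement, but a null result there would not settle the question you asked.

Go ahead once you have moved the rheometer booking to the slaughter days, so that each sample is read unfrozen after the same short delay. Before spinning, also set aside a portion of the mixed digesta and read it whole, at the same temperature, using a vane or parallel plates with a gap well above the particle size, since particles would jam the cone. You can then say whether the contents are thicker and whether the liquid phase shows the same difference.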